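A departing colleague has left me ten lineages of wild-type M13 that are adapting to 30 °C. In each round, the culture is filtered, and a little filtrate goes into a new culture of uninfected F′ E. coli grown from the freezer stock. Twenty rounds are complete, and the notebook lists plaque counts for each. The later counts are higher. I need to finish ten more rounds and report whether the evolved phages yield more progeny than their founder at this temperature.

A hasty report would treat the rising counts as proof of adaptation, although they come from different days and may reflect different starting doses. I need a matched comparison.

Should I also worry about the phage fading away? That is a risk when infected bacteria are themselves diluted day after day. Output falls in old infections, phage-free daughters appear, and good growth can hide the loss. Adding roughly 1% uninfected ancestor at each passage can counter it. These lineages, however, pass through a filter into entirely fresh hosts every round. Every infection starts anew, and no bacterial lineage has to carry the phage between rounds. A supplement would add nothing.

I will finish the ten rounds unchanged. Then I will titer the founder and evolved stocks, infect replicate ancestral cultures with equal doses at the same cell density, and incubate them together at 30 °C for the same time. After filtering, I will calculate each titer as plaques divided by the product of plated volume and dilution, and compare each lineage with the founder.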